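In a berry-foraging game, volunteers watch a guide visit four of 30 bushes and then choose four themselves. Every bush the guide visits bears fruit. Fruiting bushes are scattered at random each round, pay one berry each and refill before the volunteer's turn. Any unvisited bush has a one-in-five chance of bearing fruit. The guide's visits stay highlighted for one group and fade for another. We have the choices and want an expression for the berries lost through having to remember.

Begin with the two ways a choice can lose reward. Let p be the chance that an unvisited bush pays. Replacing a known success with an unvisited bush loses 1−p berries on average. Choosing a known failure over an unvisited bush loses p. With M omitted successes and F repeated failures, expected loss is therefore (1−p)M + pF.

When demonstrations contain failures, the second term can mislead. Hiding the display may lead some people to retrace the entire route, raising F although they remember every stop. Individual strategies must then be classified before the loss is attributed to memory.

Here the guide finds fruit at every bush. F is necessarily zero, and anyone retracing the route earns the maximum, so wholesale copying cannot create a deficit. The ordinary comparison of means is appropriate.

With p = 0.2, the loss reduces to 0.8M. Average the omissions per round for each volunteer, and then within each group. The estimated memory cost is 0.8 × (mean M with fading − mean M with highlighting) berries per round. Give a confidence interval using volunteers as the units.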